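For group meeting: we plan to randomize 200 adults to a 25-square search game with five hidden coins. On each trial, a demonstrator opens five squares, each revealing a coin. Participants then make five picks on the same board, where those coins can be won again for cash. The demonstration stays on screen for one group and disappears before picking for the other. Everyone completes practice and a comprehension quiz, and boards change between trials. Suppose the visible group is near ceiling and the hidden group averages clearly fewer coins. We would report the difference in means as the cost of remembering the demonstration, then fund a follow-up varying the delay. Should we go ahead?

What else could make the hidden group earn less? I first wonder whether the demonstrator seems to use up the coins. People might then avoid opened squares, as they would when foraging behind someone. But that belief should also hurt the visible group, which is near ceiling. Practice and the quiz make it less likely still.

Might people explore instead of copying? There are five coins and all five are shown. Copying earns the maximum, and no other square holds anything. The visible group shows that people understand this and will do it for cash. With random assignment, I have little reason to expect a different goal in the other group.

Does the act of picking change what participants know? It can. Each pick takes time and may disturb the locations still held in mind. Earlier boards may also intrude as trials accumulate, although changing the boards prevents simple learning of one layout. Are these confounds? I don't think so. They are part of the cost of relying on memory in this task. The same goes for failing to encode the squares or deciding that rehearsal isn't worth the effort.

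Does the ceiling spoil the comparison? It could hide spare capacity in the visible group, but it cannot create the gap. The difference still measures coins lost when the display is removed. It does not isolate decay over time, and your follow-up is the right place to ask about that. Is the sample adequate? About 100 people per group should be ample for a clear difference, with each person's mean as the unit of analysis.

I am fairly confident that the intended reading holds. Go ahead, report the difference with its confidence interval as the cost of having to remember the demonstration, and fund the delay study.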